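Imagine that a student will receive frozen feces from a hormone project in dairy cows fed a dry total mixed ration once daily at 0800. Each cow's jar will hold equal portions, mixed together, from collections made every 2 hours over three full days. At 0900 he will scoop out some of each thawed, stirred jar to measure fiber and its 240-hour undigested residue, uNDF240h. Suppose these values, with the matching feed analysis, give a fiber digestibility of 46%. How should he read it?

Question 1: When can the hour distort such an estimate?

Fecal uNDF240h can cycle daily in cows fed this way, so fresh grabs taken 0–4 hours after feeding can underestimate digestibility, however many cows are sampled.

Question 2: Does that apply to his 0900 scoop?

No. Each jar already represents all hours evenly, so the time of scooping is irrelevant.

Question 3: What should he conclude?

He should report 46% as the marker-based estimate of daily average fiber digestibility, with no adjustment for sampling time.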